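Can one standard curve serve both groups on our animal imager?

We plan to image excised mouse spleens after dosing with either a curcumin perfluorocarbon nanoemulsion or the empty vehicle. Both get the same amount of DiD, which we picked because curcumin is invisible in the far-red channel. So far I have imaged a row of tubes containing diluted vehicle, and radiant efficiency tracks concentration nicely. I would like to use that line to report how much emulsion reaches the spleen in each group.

You could end up reporting that curcumin reduces delivery to the spleen when delivery is identical. Curcumin lowers DiD fluorescence when they share droplets, so the vehicle curve would undercount the loaded emulsion on any detector. Being in different channels does not stop molecules from interacting in a crowded oil layer. The closely related DiR is essentially spared, so I would start there.

1. For each dye you are considering, prepare loaded and empty emulsions with the same oil, cosolvent and processing. This pairing matters most. Extra oil alone can brighten DiD.

2. Resuspend them and image triplicates, neat and in twofold water dilutions to 1:16, with exposure and all other settings fixed. Use filters suited to 644/665 nm for DiD and 750/780 nm for DiR.

3. Using equal regions of interest, compute R = (loaded − blank)/(empty − blank) at every dilution. A straight curve is not enough, because droplets survive dilution with the interference still inside them.

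4. Take the dye whose R is indistinguishable from 1, given the spread among independent batches. If none qualifies, or your filters restrict you to DiD, build a separate standard curve for each formulation.

5. Hold aliquots at 37 °C for 72 hours and image them alongside refrigerated ones on the same day. Percent loss is 100 × (1 − warmed/refrigerated). Either dye can fade. Using medium-chain triglyceride in place of olive oil can lessen DiR's loss, but will not abolish it.

6. Look for settling by measuring top-layer droplet size and fluorine NMR signal before and after resuspension. Perfluorooctyl bromide and perfluorodecalin tend to settle more than crown ether or perfluoropolyether.

Support for the dye ranking is slim, and it may not carry over into cells or tissue. Check some spleens by fluorine NMR, and redo the pairing whenever the recipe changes.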